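Whatever you hold fixed in a model, its error has to go somewhere, and it usually goes into the numbers you wanted. A stepped film of long-chain polymer on a slippery coating can level mostly by sliding. Analyse it with sliding set to zero, and you get a convincing curve with a viscosity that is far too small.

A fixed shape can do similar damage. Geneticists compare knockdown screens of different lengths by assuming that log abundance changes in proportion to generations. Where it doesn't, perhaps because some cells escape knockdown, the departure masquerades as a condition-specific gene effect, in no generally known direction.

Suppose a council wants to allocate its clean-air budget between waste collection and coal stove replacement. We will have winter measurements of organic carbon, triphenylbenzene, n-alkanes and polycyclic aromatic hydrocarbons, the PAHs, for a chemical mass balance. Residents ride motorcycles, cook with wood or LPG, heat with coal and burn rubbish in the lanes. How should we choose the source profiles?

Choosing a list means fixing everything outside it at zero, and the retained terms must cover for anything real that we exclude. You might discard LPG, which emits little carbon and has no tracer of its own. That would be our no-sliding assumption. Both garbage and coal could swell, by different amounts, and distort the budget. The screens need a curve corrected, whereas we need a contributor admitted.

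Don't count on triphenylbenzene to protect garbage. Losing a gas source of 1–2% of organic carbon can raise garbage by a third to two-thirds and reduce the unexplained carbon, with nearly the same fit, probably because its PAHs are reassigned. So include gas from the outset, using a natural gas profile if necessary. Judge other small sources by their share of each fitted marker. Then rerun without gas and show the council how both estimates respond.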